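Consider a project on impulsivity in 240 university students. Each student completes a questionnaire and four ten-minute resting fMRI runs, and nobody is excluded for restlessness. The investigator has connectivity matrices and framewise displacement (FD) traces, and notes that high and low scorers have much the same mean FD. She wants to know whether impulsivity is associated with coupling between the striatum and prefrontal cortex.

Overall magnitude accounts for only about half of the variation in motion features. Impulsive students might move in bursts and others steadily, a difference that a mean FD covariate would miss.

Begin by building a twelve-number profile of each trace. Seven numbers describe its values: the mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Two come from maximal overlap wavelets: the proportion of variance within 0.01–0.08 Hz, and the log ratio of fast (above 0.08 Hz) to slow (0.005–0.01 Hz) variance. The last three are the Hurst indices returned by MATLAB's wfbmesti.

Average each student's profiles, since single runs are noisy. Standardize across students, take five principal components and regress them out of connectivity. Five is provisional, so keep adding components while partial least squares, judged by permutation, can predict the residuals from the profiles.

Finally, test impulsivity against the components and features, and present its connectivity effect under both mean FD and component adjustment. Persistence shows robustness to measured motion, although breathing and global signal remain candidates. Shrinkage may reflect the removal of artifact, real trait variance or both.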